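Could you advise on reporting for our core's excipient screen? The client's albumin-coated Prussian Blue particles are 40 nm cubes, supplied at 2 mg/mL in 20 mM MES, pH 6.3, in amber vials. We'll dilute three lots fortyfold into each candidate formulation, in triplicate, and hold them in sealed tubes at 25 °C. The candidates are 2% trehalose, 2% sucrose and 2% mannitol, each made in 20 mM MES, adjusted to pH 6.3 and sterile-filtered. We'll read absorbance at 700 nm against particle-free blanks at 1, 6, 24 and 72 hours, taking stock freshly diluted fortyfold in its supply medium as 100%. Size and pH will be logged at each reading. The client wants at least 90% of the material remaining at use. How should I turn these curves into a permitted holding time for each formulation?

Absorbance at 700 nm should be a fair measure of remaining material here. Prussian Blue can fade through reduction, but trehalose, sucrose and mannitol are all non-reducing, and sucrose should hydrolyse negligibly in three days at pH 6.3 and 25 °C. Mannitol can bind iron, though mainly in alkaline solution, which is also where hydroxide attack on the lattice becomes serious. Your buffer makes both unlikely, and the pH log would reveal drift.

MES binds metals weakly and is already the supply medium, so it introduces no mismatch with your reference. Dilution could release some albumin and encourage aggregation, which would distort absorbance through scattering or settling, but your size readings should show that. The excipients raise viscosity by only around five percent, so a similarly small, constant offset in light-scattering size would not indicate aggregation. Their effect on absorbance through refractive index should be slight.

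The remaining risk lies in reading too much into the curves. Four times cannot define a decay law well, and averaging lots could hide a poor one. Rescaling to the one-hour reading would conceal early loss, which your freshly diluted reference avoids.

Run the screen as designed, and express each blank-corrected reading as a percentage of its own lot's fresh reference. For each formulation, report the holding time as the latest tested time at which every lot's triplicate mean is at least 90%, with all earlier readings passing and size and pH remaining stable. Show the lot means and confidence intervals alongside it. A formulation that passes at 24 hours and fails at 72 gets 24 hours, while one that fails at one hour has no supported hold. If it passes throughout, report "72 hours at 25 °C in sealed tubes at 50 µg/mL, the longest period tested."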